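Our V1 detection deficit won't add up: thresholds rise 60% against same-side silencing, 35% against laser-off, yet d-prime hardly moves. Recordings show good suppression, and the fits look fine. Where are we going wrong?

Your same-side control probably isn't neutral. If both percentages use the same test threshold, your same-side threshold is about 16% below laser-off (1.35 divided by 1.60 is 0.84), which inflates the 60%.

My first suspect is a criterion shift, which moves hit-rate thresholds while d-prime stays put. Contralateral silencing can push reports toward "no" and same-side silencing toward "yes", perhaps by unbalancing downstream circuits. This can happen in whisker detection, but the evidence is mixed, so check it in V1. Compare catch trials across all three conditions, expecting fewer false alarms with contralateral silencing and more with same-side. Each condition needs its own false-alarm rate.

The other likely explanation is that d-prime is pooled across contrasts or taken near ceiling, where easy trials hide a real shift. Plot it at each contrast, with a consistent correction for rates of zero or one, and compare the contrast needed to reach a d-prime of 1. A rightward shift supports lost sensitivity, whereas overlapping curves favour bias. Good suppression fits either.

Bootstrap by animal and session, using interleaved laser-off trials, since that 16% could be noise. I would report laser-off as the main comparison and show same-side separately. If the same-side benefit holds, add a masking light and test opsin-negative animals, since the laser may prompt responses. Then silence both sides together at the same power per site, which can cancel the bias and expose a small sensory deficit. If false alarms return to baseline, the remaining sensitivity loss estimates V1's contribution.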